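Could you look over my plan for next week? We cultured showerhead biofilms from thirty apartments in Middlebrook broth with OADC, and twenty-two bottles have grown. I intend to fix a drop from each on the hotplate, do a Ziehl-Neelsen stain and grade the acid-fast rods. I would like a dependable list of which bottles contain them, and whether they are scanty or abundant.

A list made that way would probably grade rich cultures as scanty and miss some altogether. Hotplate fixation lets much of a broth smear slip off during staining. Your OADC already provides albumin, but it needs UV-C to become a useful adhesive.

Start by calibrating with a known positive culture. Spread 30–50 µL per 1 cm circle, dry fully and heat for 2 hours at 65°C. Irradiate triplicates, face up without lids, for 5, 10 and 20 minutes in a crosslinker giving around 3.5 mW/cm². Expect about 10 minutes to suit. With a closed cabinet's germicidal lamp, try 4, 8 and 16 hours instead. Match every slide with one covered in dark paper.

Next, stain, conceal the labels and count 100 fields at 1,000×. Take the lowest exposure that preserves numerous bright rods, and process all twenty-two bottles that way, handling slides as potentially live.

Biofilm contaminants will stick better too, and the background will be redder, so include unused broth. Check diluted positive culture before trusting scanty or negative grades, because UV can impair acid-fast staining.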